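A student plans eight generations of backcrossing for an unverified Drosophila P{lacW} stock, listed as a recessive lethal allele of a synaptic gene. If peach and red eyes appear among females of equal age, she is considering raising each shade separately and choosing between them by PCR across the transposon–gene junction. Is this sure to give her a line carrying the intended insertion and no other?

**What could go wrong without this precaution?** Choosing the reddest flies could retain a second insertion and lose her allele. Both can be homozygous lethal, and the wrong line can have increased target mRNA.

**Is success guaranteed?** No. The junction band proves that her allele is present, but a tightly linked or similarly pigmented insertion could remain.

**What should she do?** She should keep both shades, test single flies and retain the junction-positive line, whichever colour it is. If her conclusion requires a lone insertion, she should also try copy-number measurement or mapping.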